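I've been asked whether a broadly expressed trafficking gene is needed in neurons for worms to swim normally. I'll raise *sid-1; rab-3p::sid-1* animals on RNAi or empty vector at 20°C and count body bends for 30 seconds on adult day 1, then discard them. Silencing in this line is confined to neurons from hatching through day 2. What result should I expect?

I'm letting one promoter tell me where a gene acts, which goes wrong when an experiment strays into stages where that promoter was never examined. Other cells join in, and their effects get the wrong address. With *rab-3*, intestinal expression can begin around adult day 5, so lifespan results from such strains may reflect neurons, gut or both.

That requires the worms to grow old before I measure them. Mine are finished on day 1, and their entire exposure falls within the period when this line's silencing is neuronal. Nothing the gut might do four days later can alter those counts.

I'll use the usual comparison with empty vector. If neurons need the gene and knockdown is effective, I expect fewer bends, and I'll report that as a neuronal requirement.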